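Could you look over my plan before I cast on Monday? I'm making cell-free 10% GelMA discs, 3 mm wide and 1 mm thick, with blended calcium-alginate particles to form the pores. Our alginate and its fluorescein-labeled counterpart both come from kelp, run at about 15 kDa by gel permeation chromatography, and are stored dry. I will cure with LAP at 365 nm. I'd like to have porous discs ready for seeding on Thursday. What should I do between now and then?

Using the alginate as supplied and washing with citrate is the usual route, and it is right here. Trouble arises with long chains, around 170 kDa, which can stay inside GelMA after losing their calcium. Those need three days at 80 °C to reach about 16 kDa. Yours are already that short, so skip the heating.

Cast on Monday, leach in 55 mM citrate/PBS at 37 °C for 48 hours, and rinse. Clearance varies among labs, so include a disc made with your labeled stock and check that its center goes dark.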